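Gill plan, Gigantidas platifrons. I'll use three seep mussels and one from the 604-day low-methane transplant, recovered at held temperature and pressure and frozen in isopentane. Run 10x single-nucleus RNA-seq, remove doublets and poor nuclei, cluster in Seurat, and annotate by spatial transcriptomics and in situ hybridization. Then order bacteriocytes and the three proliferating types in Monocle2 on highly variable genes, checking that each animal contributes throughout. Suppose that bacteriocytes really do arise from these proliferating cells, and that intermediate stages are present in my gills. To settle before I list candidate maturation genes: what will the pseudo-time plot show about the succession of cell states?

Monocle2 uses DDRTree to fit a tree through the nuclei, and it will draw one whether or not the cells are related. It also has no knowledge of which end comes first. That makes me wonder whether the succession could be a product of this algorithm, with Slingshot or diffusion pseudotime giving a different order.

For that to change the main answer, the data would have to leave the route largely undetermined, as happens when unrelated clusters are forced together or when the stages between them are missing. Here I am taking the lineage as real and the intermediates as present. Moving from a dividing cell to a specialized symbiont-bearing cell should also be a large expression change, well represented among the highly variable genes. The intermediate nuclei will bridge the two states, and any reasonable method should follow that bridge. Methods may disagree over small branches or the order of the three similar proliferating types, but that would hardly alter which genes rise or fall on the way to a bacteriocyte. I can set the root from the proliferation markers and spatial annotation, and the per-animal check will show whether any stretch comes from a single mussel.

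I therefore expect a continuous progression, with the proliferating types concentrated at early pseudotime, nuclei of mixed identity in the middle, and mature bacteriocytes at the late end. Cell-cycle and DNA replication transcripts should decline along it, while bacteriocyte markers rise, probably including genes for lysosomal digestion, transport and metabolic exchange with the symbionts. The axis will give the order of states, without measuring elapsed time.

I'll go ahead with Monocle2, root the tree in the proliferating cells, and list as maturation candidates the genes that change along the path to bacteriocytes consistently across the three seep mussels, showing the transplant alongside them.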